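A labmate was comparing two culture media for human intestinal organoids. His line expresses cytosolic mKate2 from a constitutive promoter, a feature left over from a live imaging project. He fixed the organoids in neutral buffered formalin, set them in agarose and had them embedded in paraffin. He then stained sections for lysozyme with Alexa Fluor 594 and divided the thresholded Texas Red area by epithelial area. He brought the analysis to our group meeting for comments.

The analysis treats all red signal as lysozyme, which requires the old reporter to have gone dark. That is unsafe, because mKate2 can retain its own fluorescence in dewaxed paraffin sections. Despite its far-red label, it shows up well through Texas Red filters.

In this line, nearly any cell could therefore cross the threshold. As a purely arithmetical example, if lysozyme covered 5% of the epithelium and bright reporter covered a separate 25%, he would record 30%. A medium that merely increased reporter expression could seem to promote differentiation.

He should repeat the measurement in this order.

1. He should take a spare section from each medium through dewaxing and rehydration, add nothing but DAPI, and capture each channel he might use.
2. He should do likewise with parental organoids lacking mKate2, grown in the same media and processed identically. With acquisition and display held equal, additional cytoplasmic brightness in the reporter line points to surviving protein. A no-primary slide from the reporter line would not settle this alone, since its glow could pass for autofluorescence.
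3. If the reporter is visible, he should stain new sections using Alexa Fluor 647 and excite at about 640 nm. This is the change that removes the error. Alexa Fluor 488 is another option if green background is low.
4. He should base the threshold on the controls and verify that unstained reporter organoids give essentially no positive area in that channel.
5. He should establish antibody specificity in the parental line, and then compare the media again.

Reanalysing his present pictures is a poor substitute. Turning up the threshold loses lysozyme along with similarly bright reporter, while masking expressing cells would remove the epithelium itself.

The expectation for organoids is extrapolated from qualitative observations in mouse airway, and the dye conflict is inferred from spectra. His first two steps test it directly.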